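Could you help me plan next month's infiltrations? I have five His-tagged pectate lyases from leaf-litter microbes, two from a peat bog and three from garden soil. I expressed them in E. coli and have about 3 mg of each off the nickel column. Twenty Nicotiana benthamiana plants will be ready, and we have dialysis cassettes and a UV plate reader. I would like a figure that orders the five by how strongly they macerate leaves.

Most people would first put all five into PBS, because identical treatment looks fair. However, pH can determine whether a lyase macerates at all, so that figure would partly show which proteins like pH 7.4. Phosphate also precipitates their calcium.

Begin at the plate reader instead. Prepare overlapping 50 mM acetate, MES, Tris and glycine buffers covering pH 3.8 to 10, with 0.2% polygalacturonate and 0.1 mM calcium chloride. Add 10 µL of desalted enzyme to 190 µL in a UV-transparent plate, and find where blank-corrected absorbance at 235 nm climbs fastest.

Give each protein its own dialysis at that pH, or the closest it tolerates. Spin, confirm activity, and adjust to 0.4 mg/mL with equal calcium. Infiltrate it next to its final dialysate and an inactivated aliquot, making the buffer milder if it injures leaves alone. Record softening and dry necrosis separately at five hours, then daily through day seven.

Reassay apparent failures, and print the pH beside each rank. This advice rests on little direct leaf evidence, so add a shared-buffer panel to see how much it matters for your five.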